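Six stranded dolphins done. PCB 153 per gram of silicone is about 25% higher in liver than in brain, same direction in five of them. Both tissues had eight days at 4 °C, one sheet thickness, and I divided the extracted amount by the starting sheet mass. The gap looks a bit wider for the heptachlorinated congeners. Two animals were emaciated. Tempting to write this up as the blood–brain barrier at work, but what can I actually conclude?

You can conclude that the liver sheets yielded somewhat more PCB 153, but you can't yet credit the blood–brain barrier. Five out of six is only suggestive (two-sided sign test, p = 0.22), so report the individual ratios and a confidence interval from their logarithms.

My first suspect is lipid carried into the liver sheets, which dividing by starting mass doesn't correct. Silicone tends to absorb less lipid from brain than from liver, even though brain is fatty. These PCBs favour lipid over silicone by a few tens of times, so an extra 1% by weight could explain most or all of your gap, and could affect heavier congeners more.

Check any post-exposure weights first, and correct each sheet with C = A / [m(1 + Kf)]. A is the blank-corrected amount, m the starting mass, f the fractional weight gain and K the congener's lipid/silicone partition coefficient (23 as a rough fallback). Uptake varies between animals, so don't borrow f from another organ or estimate it from fat content.

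Next, the brain sheets may not have equilibrated. Uptake from cold, unmixed tissue can be slow, and heavier congeners lag most, which also fits your wider gap.

A real difference comes third. Fat mobilisation releases PCBs into blood, and liver may follow that rise faster than brain. Plot the emaciated animals separately and note decomposition codes. If those two drive the result, body condition is a better lead than the barrier, since PCBs do enter the brain by passive diffusion.

Then take both tissues from three animals, including an emaciated one, and expose two or three sheet thicknesses for eight and about 21 days, relocating the sheets eight to ten times daily. Keep the silicone below about 5% of the sample's total PCB capacity to avoid depletion, and weigh each sheet on a microbalance before exposure and after wiping, briefly rinsing and drying.

If thin sheets give higher corrected concentrations, or brain catches up with time, the gap was kinetic, and you should use the plateau values. A gap that survives both checks supports higher chemical activity in liver, although it still doesn't identify the mechanism.

If no weights or tissue remain, write that uncorrected silicone concentrations were about 25% higher in liver, that unequal lipid uptake could account for this, and that equilibrium was unconfirmed.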